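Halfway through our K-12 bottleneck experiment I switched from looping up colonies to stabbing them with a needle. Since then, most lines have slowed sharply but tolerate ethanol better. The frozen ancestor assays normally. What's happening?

I'd first suspect that the needle is selecting cells from the colony center. A loop collects most of the colony, but the starved center probably favors stress survival over fast growth. Stabbing it at every transfer can push independent lines toward slower growth and better ethanol tolerance.

1. Give current lines and stocks frozen before the switch two ordinary passages, then compare growth and ethanol survival. Temporary stress effects should disappear, whereas selected changes persist.

2. Rule out contamination, since Bacillus spores can survive an ethanol dip and quick flaming. Gram stain several affected lines and streak them on MacConkey beside the ancestor. Gram-positive cells or no growth suggest replacement, which 16S sequencing can confirm. Also touch the needle to LB after your usual sterilization.

3. One variant may have spread by carryover, which shows up as identical mutations on sequencing.

From now on, lift the entire randomly chosen colony, vortex it in 1 mL of sterile PBS and streak from that. This won't undo heritable changes, so restart from stocks frozen before the switch, or analyze the two halves separately. For contamination or carryover, restart, discard the ethanol, and heat the loop until it glows.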